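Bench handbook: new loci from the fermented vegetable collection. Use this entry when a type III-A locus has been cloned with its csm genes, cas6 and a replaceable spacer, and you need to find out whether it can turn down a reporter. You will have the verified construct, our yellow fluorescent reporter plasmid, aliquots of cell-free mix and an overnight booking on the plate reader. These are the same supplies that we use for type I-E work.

1. Add all plasmids together, with effector at 1 nM and reporter at 0.5 nM. Pre-expression boosts Cascade repression but can abolish Csm repression.
2. Include several early transcript targets, because late sites may conceal activity.
3. Read for 16 hours at 29°C, then divide targeting by nontargeting fluorescence after subtracting the mix-only background from both. Values reproducibly below one indicate repression, while negatives remain inconclusive.
4. Before changing schedules, compare both using a working guide and matched nontargeting controls, since this default rests on limited evidence.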